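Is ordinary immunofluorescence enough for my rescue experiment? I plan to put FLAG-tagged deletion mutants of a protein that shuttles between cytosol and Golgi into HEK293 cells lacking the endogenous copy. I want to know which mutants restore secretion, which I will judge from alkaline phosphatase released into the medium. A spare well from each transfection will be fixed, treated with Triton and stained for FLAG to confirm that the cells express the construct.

Best answer: Yes, that is enough for what you are asking.

The time to worry about this kind of protein is when you use the stain to decide where it sits. A mutant that has lost most of its Golgi targeting can look normal once fixed and permeabilized, and processing can also wipe out targeting that was real. Results differ between labs, so anyone making a localization claim should check their fixed images against the Golgi's share of total fluorescence in living cells.

Your FLAG stain, however, only has to show that the cells make the protein. The evidence for rescue is the phosphatase activity in the medium, and living cells put that enzyme there. Whether the spare well shows a crisp Golgi or a general haze, the activity will be the same.

Stain untransfected cells alongside so that you can recognize a positive cell, and compare each mutant's secretion with wild type and empty vector. Go ahead with your usual fixation, and let the phosphatase readings decide which mutants rescue.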